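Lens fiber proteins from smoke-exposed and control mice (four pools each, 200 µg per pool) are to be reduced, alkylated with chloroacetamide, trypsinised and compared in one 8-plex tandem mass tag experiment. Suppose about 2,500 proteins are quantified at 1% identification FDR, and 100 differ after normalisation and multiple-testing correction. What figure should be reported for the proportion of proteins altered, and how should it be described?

Let's put 100 over 2,500, which gives 4%, and see whether anything undermines either number.

First we check whether a reagent ran out or the run failed. Each 200 µg digest contains roughly 150 nmol of peptides, or perhaps 200 to 300 nmol of amines once we count lysines. A typical 0.8 mg portion of tag supplies roughly 2 µmol, a comfortable excess. A labeling or instrument failure could hide much of the proteome, but we would then expect far fewer quantified proteins or an obviously weak channel. Reaching 2,500 is good coverage for lens fibers, so a major failure is unlikely.

Next we set the abundant proteins beside the rest. Crystallins make up roughly 90% of the material, so we have about 180 µg of them against 20 µg of everything else. Scarce proteins will be missed, and co-isolated peptides can compress ratios enough to hide modest changes. That limits extrapolation to the whole proteome, but leaves intact the proportion we observed to differ among those measured.

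Finally we separate the two error rates. A 1% identification FDR at protein level implies about 25 wrong identifications, which barely moves our denominator. The differential test has its own threshold. If that is a 5% FDR, we expect up to about five false calls among the 100, the difference between 4.0% and 3.8%. Neither calls for adjusting the reported count.

So we report 4%, worded as: "Of approximately 2,500 lens fiber proteins quantified, 100 (4%) differed significantly in relative abundance between smoke-exposed and control mice." We give the adjusted significance threshold and the four pools per group alongside it, keeping "quantified" in the sentence because the figure applies to that set of proteins.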